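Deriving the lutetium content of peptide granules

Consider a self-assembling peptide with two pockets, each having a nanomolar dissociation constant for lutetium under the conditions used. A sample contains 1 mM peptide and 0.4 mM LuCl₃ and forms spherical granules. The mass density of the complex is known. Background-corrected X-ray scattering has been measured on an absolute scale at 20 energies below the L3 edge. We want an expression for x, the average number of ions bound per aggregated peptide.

A homogeneous-sphere fit counts all metal as bound, which fails when excess salt accumulates inside and needs its own phase. Here, tight pockets outnumber ions fivefold, leaving essentially no free lutetium, so the ordinary model applies.

With n complexes per volume, each having Z electrons and volume v, contrast against water is Δρ = n(Z − ρ_w·v). The amplitude is proportional to Δρ + xn(f′ + if″). Its squared modulus gives I = I_S + 2f′I_C + (f′² + f″²)I_R, so:

I_C/I_S = x/(Z − ρ_w·v).

Solve for x with ρ_w = 0.334 e/Å³, including the metal in Z and v.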